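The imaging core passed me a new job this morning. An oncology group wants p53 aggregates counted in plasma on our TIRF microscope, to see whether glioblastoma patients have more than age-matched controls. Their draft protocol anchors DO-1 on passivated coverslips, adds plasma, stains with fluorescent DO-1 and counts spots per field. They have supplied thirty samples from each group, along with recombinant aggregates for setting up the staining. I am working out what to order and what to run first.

Counting straight from this draft would risk scoring normal p53 as aggregate and concluding that the groups are alike. A captured native dimer or tetramer still has DO-1 sites free, and it makes a diffraction-limited spot just as a small aggregate does. Control fields would probably be crowded too.

First, I will order fluorescent PAb240, which needs the protein to unfold before it can bind. DO-1 can stay on the glass to catch p53 in any conformation.

Second, I need working conditions. I will sonicate 20 µL plasma for five minutes in an ice-water bath, mix in 80 µL diluent, and capture at 30°C for 30 minutes. Staining will start at 0.3 µg/mL for ten minutes, with washes after each incubation. These are bead-assay settings, so I must adjust them on glass for signal over blank and a countable range.

Third comes the deciding experiment. I will stain at least ten cases and ten controls with each detector, after confirming that collection was identical. The winner must separate the groups and leave control fields almost as empty as blanks. Fewer spots are acceptable. DO-1 will probably look better on the recombinant material, so that material only gets to show that staining works.

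Fourth, for a reproducible standard, I will attach both PEG-spaced epitope peptides in equal amounts to 15 nm carboxylated silica particles using EDC and sulfo-NHS. A four-parameter logistic fit with 1/y² weights will convert counts into particle equivalents, and the blank mean plus 2.5 standard deviations will set my detection limit.

Fifth, I will see whether separation survives normalising to total protein, and test unusually dense samples for anti-mouse antibodies.

Finally, a PAb240 spot could be one unfolded molecule, so I will compare super-resolved cluster sizes against denatured monomer using the same pair. My report will say that counts establish neither TP53 status nor tumour type, and that a cutoff needs an independent cohort.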